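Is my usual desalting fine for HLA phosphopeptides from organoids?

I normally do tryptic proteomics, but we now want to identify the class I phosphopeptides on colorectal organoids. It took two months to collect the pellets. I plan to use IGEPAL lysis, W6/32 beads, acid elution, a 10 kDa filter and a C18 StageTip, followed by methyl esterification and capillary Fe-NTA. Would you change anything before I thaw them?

Swap both the filter and the StageTip for one hydrophilic interaction (HILIC) tip. Filters waste scarce material, and C18 can drop your most water-loving peptides while keeping IGEPAL and polymers that dampen electrospray signal.

Pack 10 µL polyhydroxyethyl aspartamide over glass fiber, rinse it, and equilibrate in 90% acetonitrile/20 mM ammonium formate, pH 3. Resuspend your dried peptides in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. Spin them through at 350 × g, wash with 100 µL equilibration solvent, and elute with 100 µL of 50% acetonitrile/0.2% acetic acid, twice.

When you thaw, put 100 U/mL Benzonase plus 2 mM MgCl₂ in the lysis buffer, and check that your inhibitors are EDTA-free. Otherwise DNA can tag along and clog your column.

Set a timer for esterification, too. In the hood, give the completely dry sample 15 minutes in 80 µL anhydrous 3 M methanolic HCl, dry it, and repeat. Extra time mostly buys side products.

HILIC's edge isn't well replicated, so test it against your StageTip if you can spare some eluate.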